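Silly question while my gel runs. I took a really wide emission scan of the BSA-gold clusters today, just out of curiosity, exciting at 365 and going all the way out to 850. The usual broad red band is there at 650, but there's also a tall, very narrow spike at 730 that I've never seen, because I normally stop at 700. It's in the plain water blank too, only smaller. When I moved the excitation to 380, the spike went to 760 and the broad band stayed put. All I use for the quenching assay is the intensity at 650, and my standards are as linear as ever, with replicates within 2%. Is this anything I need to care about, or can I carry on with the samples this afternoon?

Carry on with your samples. The spike is scattered excitation light showing up through second-order diffraction: a grating set to pass 730 nm also passes some 365 nm. That's why it moved to 760 when you excited at 380, while the real emission stayed put. It's smaller in the blank because water scatters less than a protein solution. Your reading at 650 is well clear of it, so your existing data are fine too.

It only matters if you later want the full spectrum for a figure, or its area for a quantum yield. In that case:

1. Put a longpass filter of about 420 to 450 nm on the emission side, which blocks the scatter before it reaches the grating. Many instruments have one you can select in the software.
2. Run the blank with the same filter and settings, and subtract it.
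3. Apply the instrument's emission correction, since detector sensitivity usually drops steeply in the far red.

For this afternoon, leave the filters as they were for your standards, since adding one would slightly lower the signal. Just make sure the excitation is back at your usual wavelength after that 380 test.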